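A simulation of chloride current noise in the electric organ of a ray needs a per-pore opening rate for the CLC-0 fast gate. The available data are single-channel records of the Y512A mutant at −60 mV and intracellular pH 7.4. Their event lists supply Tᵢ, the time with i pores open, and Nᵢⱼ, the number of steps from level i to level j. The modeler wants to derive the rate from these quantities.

A hasty estimate comes out too low, because Y512A's frequent slow closures, some under 200 ms, masquerade as fast-gate waiting time. Each closed pore opens at rate α, so α = (N₀₁ + N₁₂)/(2T₀ + T₁). With two pores waiting, true fast closures are exponential with τ₀ = 1/(2α), and only e⁻⁵, under 1%, outlast 5τ₀. Longer silences can therefore be sacrificed cheaply. Obtain τ₀ from the initial slope of the semilogarithmic zero-current survival curve, remove closures beyond 5τ₀ (about 50 ms) with their transitions, and then evaluate α. Recording C212S instead largely avoids the contamination.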